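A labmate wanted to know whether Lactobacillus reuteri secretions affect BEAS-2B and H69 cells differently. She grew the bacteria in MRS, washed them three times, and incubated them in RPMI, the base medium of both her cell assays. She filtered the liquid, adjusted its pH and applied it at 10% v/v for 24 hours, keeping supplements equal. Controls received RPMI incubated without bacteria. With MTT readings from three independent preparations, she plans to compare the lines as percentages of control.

Her plan is sound. A shared 10% dose causes trouble when it carries MRS onto the cells. A few percent of that broth can halve the BEAS-2B signal, while H69 withstands roughly ten times as much. An apparent difference in response to bacteria can then be a difference in broth tolerance, and dividing by an injured control cannot repair it.

Here, the MRS was washed away before the secretions were collected. What reaches the wells is conditioned RPMI, and the cells are already being assayed in that base medium. She has no reason to titrate MRS or to move below 1% on its account.

She should subtract the cell-free blank and calculate 100 × treated/control for each line, using the incubated RPMI wells as the control. She can average replicate wells within each preparation, then report the difference between lines with a confidence interval based on the three preparations. The conclusion will describe how this conditioned medium affects MTT signal at 10% over 24 hours.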